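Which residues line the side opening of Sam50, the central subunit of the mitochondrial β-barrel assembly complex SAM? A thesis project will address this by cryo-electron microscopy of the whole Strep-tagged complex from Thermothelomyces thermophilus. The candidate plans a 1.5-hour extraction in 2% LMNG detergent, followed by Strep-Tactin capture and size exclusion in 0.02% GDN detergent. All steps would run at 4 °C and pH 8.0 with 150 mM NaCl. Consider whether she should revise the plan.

**1. Buffer, salt and detergent are the usual choice, but here they can give a misleading particle. What is wrong with it?**

T. thermophilus SAM purified this way forms artificial dimers, in which two whole complexes stick together. She could obtain a sharp map and still be describing Sam50 in a pairing created during preparation.

**2. What should she change, and at which steps?**

She should add 200 mM arginine from the very start, in the extraction, wash and elution buffers, checking each pH afterward. For this fungal complex, that shifts the population toward single copies, whether extraction uses LMNG or GDN. The size-exclusion buffer can go without it.

**3. How will she know that the sample is ready?**

Some pairs can remain, so she must examine the final concentrate, at about 5–6 mg/mL. SDS-PAGE shows whether every subunit is present. Blue-native PAGE, which separates intact complexes by size, shows how much dimer is left. If pairs reappear after size exclusion, she should first try arginine in that buffer too. Once complete single complexes predominate, she should freeze grids.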